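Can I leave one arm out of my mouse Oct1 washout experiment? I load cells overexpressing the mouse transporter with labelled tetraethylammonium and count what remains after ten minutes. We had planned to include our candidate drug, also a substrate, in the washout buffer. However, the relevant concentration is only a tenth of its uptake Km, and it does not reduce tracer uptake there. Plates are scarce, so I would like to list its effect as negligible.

Keep that arm and measure efflux directly. Load for 60 minutes, wash twice, add buffer with or without drug, and calculate drug-to-buffer retention ratios at 0, 0.5, 2, 5 and 10 minutes. Include empty-vector controls.

Neither low external occupancy nor unchanged uptake guarantees unchanged exit. A second OCT1 substrate can slow efflux well below its Km, roughly doubling retention within two minutes, possibly by accumulating and blocking from inside. Support for that figure is thin, and your mouse transporter and pair could show stimulation or nothing. The ratios will tell you.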